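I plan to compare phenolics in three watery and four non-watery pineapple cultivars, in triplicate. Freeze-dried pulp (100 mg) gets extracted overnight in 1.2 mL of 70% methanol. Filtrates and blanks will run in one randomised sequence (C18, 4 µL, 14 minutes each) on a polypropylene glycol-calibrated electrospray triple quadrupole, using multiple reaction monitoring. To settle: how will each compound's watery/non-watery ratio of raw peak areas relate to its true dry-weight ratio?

Let's follow one phenolic molecule from pulp to detector. It starts in freeze-dried powder, so the fruit's water has already left the comparison. Every sample has the same dry mass in the same volume, and our area ratio equals the true ratio multiplied by any between-group difference in recovery or detector response.

First it sits overnight in 70% methanol. Could it oxidise faster in one group? Polyphenol oxidase and peroxidase work poorly in that solvent, and the pulp's acids help protect it, so a large differential loss is unlikely, especially in the cold and dark. If it is esterified to the cell wall, it stays in the pellet in both groups. Otherwise it passes the filter and waits in a vial. Our 21 injections take about five hours, plus blanks, and randomisation spreads any modest decay or drift across the groups.

Next it enters the column with roughly 0.2 mg of sugar. Could that company suppress its ionisation unequally? Polypropylene glycol calibration sets the mass scale and offers no protection here. However, sugars and most small acids leave C18 near the solvent front, while our molecule is retained. It reaches the spray later, among neighbours from the same amount of the same tissue of the same species, so most suppression cancels. To fake a twofold difference, one group would need to lose half its signal relative to the other, consistently across cultivars. Differences of roughly 10 to 20% are more plausible. Its own ionisation and fragmentation efficiencies cancel because we compare it with itself.

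So we should expect each raw area ratio to approximate the true dry-weight ratio of that extractable compound, provided the peak is above background and within the linear range. We should read small differences and peaks near the solvent front cautiously, but the plan stands for relative comparison.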